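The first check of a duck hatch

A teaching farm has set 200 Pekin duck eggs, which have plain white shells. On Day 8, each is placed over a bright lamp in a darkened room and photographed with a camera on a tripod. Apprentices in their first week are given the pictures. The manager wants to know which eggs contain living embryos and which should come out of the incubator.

Inspect each picture for blood vessels. A living embryo at this age appears as a dark spot with a red network branching outward. A ring or streak of blood without an organised network indicates death. An egg that glows evenly, with only a faint yolk shadow, is infertile or died very early. Give the apprentices a Day 8 example of each, and retake any unclear photograph.

This rule depends on fine detail being visible through the shell. In photographs of pigmented or spotted eggs, vessels may be hidden although the embryo is healthy, and beginners then record too many deaths. For such eggs, the better cue is whether the air cell has a sharp or blurred margin at the blunt end. The farm's eggs are white and unmarked, however, so the vessels show well and their absence is informative. Ordinary vessel scoring is the right choice.

Have the manager confirm rejected eggs over the lamp. Mark uncertain ones in pencil, return them to the incubator, and examine them for growth two or three days later.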